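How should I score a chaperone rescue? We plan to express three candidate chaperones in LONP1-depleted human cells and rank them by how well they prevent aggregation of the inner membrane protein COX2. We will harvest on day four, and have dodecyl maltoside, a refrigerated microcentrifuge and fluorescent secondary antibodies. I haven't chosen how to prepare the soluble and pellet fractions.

**Best answer:** Your score would give one name to everything that sediments. Totals like that run high whenever other forms of the material contribute. In nanoparticle fluids etched by citric acid, for example, a total iron assay counts dissolved iron too, and exaggerates the mass of magnetic particles.

Your pellet probably includes COX2 in partly extracted membranes or loose assemblies. A chaperone that merely eases extraction could therefore come first.

Much of the COX2 that pellets from LONP1-depleted cells after mild detergent is released by sonication, so compare both preparations before ranking. Extract at 2 mg/mL protein in 1.5% dodecyl maltoside for 30 minutes on ice. Give half of each lysate eight 5-second pulses on ice, then spin both halves at 20,000 × g for 15 minutes at 4°C. In depleted cells without added chaperone, aggregated CLPX should stay pelleted. Claim protection against resistant aggregation only if those cells retain excess pelleted COX2 after sonication and a candidate reduces it.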